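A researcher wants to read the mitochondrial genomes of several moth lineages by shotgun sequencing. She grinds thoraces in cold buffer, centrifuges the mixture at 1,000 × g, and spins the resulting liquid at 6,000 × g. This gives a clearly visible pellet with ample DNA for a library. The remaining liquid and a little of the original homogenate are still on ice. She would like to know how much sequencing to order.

The telling detail is that only a 1,000 × g spin stands between the thorax nuclei and the pellet she intends to sequence.

**Question 1. Can she budget as though that pellet were enriched?**

No. In this tissue, a great deal of nuclear DNA passes through the slow spin and comes down at 6,000 × g. Small or broken nuclei might be responsible, but that explanation is untested. She should expect no improvement over unfractionated tissue. The pellet could even be severalfold worse, although the evidence for actual depletion is thin. Comparing it with her homogenate will tell her.

**Question 2. What should she sequence, and how is it prepared?**

She should sequence the material still suspended in the leftover liquid. Starting afresh, she would Dounce three thoraces of one maternal lineage in 1 mL of chilled 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, and set a sample aside. She would then spin at 1,000, 6,000 and 13,000 × g, each for 10 minutes at 4 °C, moving the supernatant to a clean tube between spins. Only the last pellet supplies library DNA. Omitting the middle spin would probably send its nuclear DNA into that pellet.

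For an unfamiliar species, she should run portions of cleared homogenate with middle spins of 2,000, 4,000, 6,000 and 8,000 × g. The best setting gives the purest final pellet that still supports a library.

**Question 3. How does she judge purity and size the order?**

She runs qPCR for one mitochondrial and one single-copy nuclear gene on the homogenate and both later pellets. For each, ΔCt = Ct(nuclear) − Ct(mitochondrial). Enrichment is E = 2^(ΔCt of pellet − ΔCt of homogenate), and a baseline mitochondrial read share p becomes roughly Ep/(1 − p + Ep). Because this can be optimistic, she verifies it with a small run, then divides the mitochondrial reads she needs by the observed share.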